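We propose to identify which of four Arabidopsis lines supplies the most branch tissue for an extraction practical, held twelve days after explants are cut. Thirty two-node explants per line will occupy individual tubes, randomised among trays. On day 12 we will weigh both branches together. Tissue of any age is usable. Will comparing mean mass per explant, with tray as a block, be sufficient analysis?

Review. Non-independence of branches on one stem is the usual objection, but you already treat the explant as the unit. I also considered your reliance on one terminal measurement, since early differences can even out unobserved. In two-node explants of some genotypes, the dominant branch stops and the inhibited bud catches up. Two good-sized branches therefore demonstrate weak competition only if growth records show that they developed together.

For that to mislead, however, someone must use the final state to infer what came before. You are asking how much tissue exists on day 12, whatever its age, and you weigh exactly that. Some buds may well take turns, but their tissue counts equally towards your supply. Keep the single harvest, run the blocked comparison with confidence intervals, and choose the line with the best yield.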